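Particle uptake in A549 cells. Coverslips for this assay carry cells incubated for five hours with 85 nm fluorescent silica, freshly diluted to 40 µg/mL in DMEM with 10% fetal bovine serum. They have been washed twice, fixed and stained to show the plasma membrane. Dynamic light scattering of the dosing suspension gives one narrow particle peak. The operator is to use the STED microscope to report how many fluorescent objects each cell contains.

Software can separate neighbouring spots only where the intensity dips between them. Those dips can vanish after serum-free exposure, when even well-dispersed silica may gather on membranes in micrometre-sized clumps that saturate the detector. These cells received a moderate dose with 10% serum, which prevents such clumps, so count them as usual.

1. Set the excitation on the first coverslip so that single spots are visible without saturation. This routine look also confirms dispersion on the cells, which light scattering cannot examine.
2. Record whole-cell stacks with about 30 nm pixels and 130 nm steps, so that spots are adequately sampled at every depth.
3. Deconvolve and apply Otsu thresholds to distinguish signal from background.
4. Run a watershed, because touching spots would otherwise be scored together.
5. Fill the membrane outline and keep only objects wholly inside it, since surface-bound particles have not been taken up.
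6. Report objects per cell. Most will be single particles at this size, but close neighbours can remain unresolved.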